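A plant given a virus resistance gene may have leaves that stay nearly green but still curl. Grade it on one severity scale, and the curling earns it a poor mark, although it carries far less virus than its susceptible neighbours.

RNA measurements can disappoint similarly. Faster splicing should tilt the treated-to-control signal along an intron, yet chromatin samples can give a level line, probably because leftover excised introns tilt it the other way. In each case, the part that responds is reported together with something that obscures it.

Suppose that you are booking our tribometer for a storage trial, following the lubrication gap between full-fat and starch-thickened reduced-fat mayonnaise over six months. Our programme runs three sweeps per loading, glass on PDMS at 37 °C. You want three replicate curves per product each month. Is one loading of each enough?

That booking would combine three stages of breakdown as though they were repeats. The first sweep, like leaf colour or newly made RNA, holds the contrast. Later sweeps resemble the curling more than the leftover introns, because they mainly water it down. Thickened mayonnaise loses proportionally more friction as it is worked, so you would understate the starting gap and could miss its changes during storage.

Please book three fresh loadings per product per visit, from independent batches if your conclusions concern the recipes. Hold the load at 1 N and the rest before each sweep at five minutes throughout the trial. Export sweep 1 with the others, because deleting it as running-in can all but close the gap. Average across loadings within each sweep number, and plot three separate storage trends.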